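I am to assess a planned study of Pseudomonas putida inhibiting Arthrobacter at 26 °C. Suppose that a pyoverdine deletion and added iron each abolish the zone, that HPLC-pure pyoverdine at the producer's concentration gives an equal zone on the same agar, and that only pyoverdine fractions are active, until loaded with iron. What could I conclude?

The argument starts from a knockout, and knockouts can remove more than their intended product when other processes lean on the same machinery. In this species a separate antimicrobial can disappear along with pyoverdine, so deletion and iron alone would establish only dependence on the pathway.

To fool me, though, another compound would have to be doing work that pyoverdine cannot do. Here the pure substance would account for the whole zone at a realistic dose, and the activity would stay with it through fractionation. That is the direct evidence that naming requires. I would request nothing further, name pyoverdine as the inhibitor, and cite its inactivation by iron loading as support for iron sequestration.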